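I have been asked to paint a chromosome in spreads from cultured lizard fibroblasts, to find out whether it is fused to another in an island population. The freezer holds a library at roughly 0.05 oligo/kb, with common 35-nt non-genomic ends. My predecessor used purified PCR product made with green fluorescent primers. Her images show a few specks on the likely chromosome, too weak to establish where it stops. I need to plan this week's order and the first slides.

The standard fix would be one labelled secondary for each end, but that covers only half of what this probe offers. PCR gives me two strands, and both will hybridize. One displays flanks A and B, and the other displays their reverse complements. I therefore need four secondaries, which is the decision that matters most.

It feels wrong to mix complementary oligos, yet pairing in solution should not cancel the benefit of doubling the usable sites. The most dyes a strand can carry is 1 + 2 × (flanks occupied), or three with two secondaries and five with four. Stopping at two would give up a theoretical 40% of the signal.

Here is what I will do.

1. I will remove from each flank sequence the 2 nt adjoining the genomic part, to make room for the dye.
2. I will order both 33-mers and their reverse complements, with the primers' green dye on both ends, and combine them as a 10 µM working solution.
3. I will amplify with labelled 20-nt flank primers and purify on a column. Making both strands single-stranded by exonuclease is unlikely to add brightness, so I will skip it.
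4. I will add about 1 µL of probe and 1 µL of premix to formamide, SSC and dextran sulfate mix, for 18–20 µL altogether.
5. I will denature the whole mixture, apply it to a denatured slide, hybridize overnight at 37°C and wash normally. One hybridization is enough.

Support for this is narrow and comes from plant chromosomes, so I must validate it on lizard material. I will image slides with zero, two and four secondaries at a fixed exposure, expecting brightness to climb in that order. I will judge by the sparsest arm and adjust amounts against background. Repeats without oligos will stay dark regardless, which matters when I interpret a possible fusion point.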